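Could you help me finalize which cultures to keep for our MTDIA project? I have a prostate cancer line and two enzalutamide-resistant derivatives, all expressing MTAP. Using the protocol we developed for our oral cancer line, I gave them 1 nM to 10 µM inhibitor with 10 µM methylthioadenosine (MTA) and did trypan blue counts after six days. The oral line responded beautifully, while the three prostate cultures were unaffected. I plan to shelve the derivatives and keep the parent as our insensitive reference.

What stands out is that your six-day endpoint was chosen for the oral line. Prostate cells produce abundant polyamines and can respond much later to MTAP inhibition. Their IC50 can fall more than a thousandfold, reaching the nanomolar range by day 12. Your oral line confirms that the drug is active, but all three prostate cultures remain unresolved. Here is what I would do.

1. Commit to at least 12 days of continuous treatment. This change matters most.

2. Run a wide inhibitor series from about 1 nM at each of 0, 10 and 20 µM MTA, with an inhibitor-free control for each. The cells' own MTA escapes into the medium, so expect little effect without a supplement. Some lines look far more sensitive at 20 µM than at 10 µM.

3. Change the medium every 48 hours, adding fresh inhibitor and MTA.

4. On days 4, 8 and 12, count viable cells in a small aliquot. Transfer the remainder to larger vessels so that crowding never stalls the controls.

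5. Correct for cells removed along the way, then divide each treated count by its matching MTA-only count. The absolute IC50 is the dose giving a ratio of 0.5.

6. Continue beyond day 12 if the IC50 has not settled. The timing comes from very few prostate lines, and your derivatives may differ. Repeat any conflicting readings, since values midway through can be erratic.

7. If convenient, blot for MTAP around day 4. An increase would hint that the cells are compensating, but the evidence is correlative, and the blot cannot substitute for the later counts.

8. State the treatment duration and MTA concentration beside every IC50.

Shelve a derivative, or adopt the parent as your insensitive reference, only if it shows no response over the entire course.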